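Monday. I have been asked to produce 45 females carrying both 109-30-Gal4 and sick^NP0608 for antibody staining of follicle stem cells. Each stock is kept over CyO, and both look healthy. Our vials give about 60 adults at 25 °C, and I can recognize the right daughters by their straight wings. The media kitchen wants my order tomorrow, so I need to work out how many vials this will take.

My first estimate is ten useful females per vial, so five vials. But that assumes the two chromosomes complement, and the name 109-30 tells me nothing about where the element landed.

It sits in *sickie*, which is *sick*, and it fails to complement the lethal NP0608 allele. I am really crossing two *sick* mutants. I should expect essentially all curly offspring, whether I order five vials or fifty. I need to raise that today.

Do I need to map anything? Only if I doubt our stock. In that case I would do splinkerette PCR, cutting genomic DNA with BstYI, ligating adaptors, amplifying in two nested rounds and sequencing the flank. I would back that up with failed complementation and a matching expression pattern from an independent Gal4 insertion in the gene.

A pilot is still worthwhile, because I have no progeny counts or lethal stage to go on. I will set two vials and score everything. With full viability, the chance of no straight wings among n adults is (2/3)^n, which is negligible for a full vial. If I see none in 120, my approximate 95% upper limit will be 3/120, or 2.5%.

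I will scale up only if the class survives. Its fraction would be f = v/(2 + v), where v is viability relative to curly siblings, and I would need 2N/(Af) vials. For N = 45 females and A = 60 adults per vial, that is 1.5/f.

Meanwhile, I will ask what the flies were meant to show. For expression, I can cross each Gal4 line separately to a reporter. For loss of function, I can drive *sick* RNAi, restricted with temperature-sensitive Gal80 or marked clones. My controls must carry the driver too, since one copy of *sick* is already impaired and the gene acts in these very cells.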